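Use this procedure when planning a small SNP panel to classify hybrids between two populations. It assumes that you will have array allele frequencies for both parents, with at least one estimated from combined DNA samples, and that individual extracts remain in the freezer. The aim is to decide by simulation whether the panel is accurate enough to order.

The simulation's inputs come from pools, which can inflate Fst even after probe correction. How much this varies among species is unknown.

1. Type one or two pools' members individually and compute panel Fst both ways against one reference, to isolate pooling's effect. If pooled Fst is no higher, omit steps 2 to 4. If you cannot check, include them as a precaution.
2. Convert pool-derived frequencies of 0 and 1 to 0.025 and 0.975, because the next step needs values between the extremes.
3. Replace each pool-derived frequency f with the first Beta(kf, k(1 − f)) draw closer to the other parent's frequency, using k = 200. This narrows the separation.
4. Simulate the parents to verify that Fst falls. A working target is at least the measured gap, or otherwise about 7%. Smaller k shifts further.
5. Simulate assignment from original and any shifted frequencies. Include populations unused in SNP choice, since selection causes its own bias.
6. Order the panel if every run passes. If only unshifted runs pass, genotype the parental samples individually and reassess.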